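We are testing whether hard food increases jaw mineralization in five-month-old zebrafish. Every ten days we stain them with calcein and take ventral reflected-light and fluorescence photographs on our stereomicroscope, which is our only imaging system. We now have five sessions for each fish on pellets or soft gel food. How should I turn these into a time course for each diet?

Most people would outline the jaw and subtract baseline, but that leaves a fluctuating skin signal. Calcein enters the dead caps of breeding tubercles, which can drop off within a day, with staining returning 7–14 days later. You could mistake this for changing mineralization.

Instead, mark the tubercle discs and rows in all five sessions, including unstained ones visible in reflected light. Merge these into one exclusion mask per fish, widen it past their glow, and measure bone and background only outside it. This remedy is anatomically reasoned, so check it against endpoint micro-CT.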